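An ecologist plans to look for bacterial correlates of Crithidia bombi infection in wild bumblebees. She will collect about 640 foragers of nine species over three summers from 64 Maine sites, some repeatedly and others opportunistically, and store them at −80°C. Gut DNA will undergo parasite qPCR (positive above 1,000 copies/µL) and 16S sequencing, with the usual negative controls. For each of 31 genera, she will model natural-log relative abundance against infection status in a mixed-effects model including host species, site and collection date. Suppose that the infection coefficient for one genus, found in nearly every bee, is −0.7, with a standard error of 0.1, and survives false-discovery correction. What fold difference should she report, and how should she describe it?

The coefficient is on the natural-log scale, so it must be exponentiated: exp(−0.7) is about 0.50. The approximate 95% confidence interval is −0.7 ± 0.2, which becomes a ratio of 0.41 to 0.61. Because the genus occurs in nearly every bee, the handling of zeros should have little influence on this estimate.

Bees caught across whole summers raise the question of season, since parasite prevalence and gut communities can both shift as colonies develop. To create this association, a shared seasonal trend would have to remain after adjustment. Collection date is already in the model, along with site and species, so the comparison is not a simple pooling of early and late bees. Nothing here suggests a leftover trend large enough to produce a twofold difference.

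She should therefore report a roughly twofold lower relative abundance in infected bees. Because the model averages logarithms, this is a ratio of geometric means, and it describes the genus's share of the 16S reads rather than its absolute cell numbers. The survey establishes an association without showing which organism affects the other.

Suitable wording would be: “After accounting for host species, site and collection date, the relative abundance of this genus in Crithidia-positive bees was about half that in negative bees (ratio 0.50, 95% CI 0.41–0.61), an association that remained significant after false-discovery correction.”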